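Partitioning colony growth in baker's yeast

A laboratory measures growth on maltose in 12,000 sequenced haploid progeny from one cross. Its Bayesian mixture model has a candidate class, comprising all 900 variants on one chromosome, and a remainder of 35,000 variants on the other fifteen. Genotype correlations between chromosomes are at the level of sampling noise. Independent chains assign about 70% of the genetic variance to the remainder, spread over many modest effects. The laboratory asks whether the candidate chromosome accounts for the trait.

It does not. BayesRC can misplace effects when a large class contains substitutes in linkage disequilibrium with causal variants in a small class, and the split then needs calibrating by simulation. Here the classes occupy separate, uncorrelated chromosomes, so the remainder cannot stand in for the candidates. Read the result in the ordinary way: much of the inherited variation lies elsewhere. Report each class's variance share with its credible interval, and locate the contributing regions by summing inclusion probabilities over neighbouring variants.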